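A speech scientist who sets vowel variability to zero in feedback software expects the headphones to deliver none. Much can remain, probably because the tracking and filtering are imperfect. Speakers who keep correcting their vowels may therefore still be using their ears, whatever the setting suggests.

A pharmacologist likewise expects a flat response from an "uncoupled" receptor. Yet an overexpressed β2 adrenergic receptor with such a mutation produces a sizeable calcium signal, probably because cells amplify what little gets through. In each case, the label describes an intention, and the actual output needs measuring.

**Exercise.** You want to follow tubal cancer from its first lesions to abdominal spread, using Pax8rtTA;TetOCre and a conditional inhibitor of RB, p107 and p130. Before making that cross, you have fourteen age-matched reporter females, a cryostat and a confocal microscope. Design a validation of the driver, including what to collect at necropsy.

**Solution.** "No doxycycline" is another setting whose output may exceed zero. Stray recombination corresponds to the leftover vowel variation, and proliferation to the receptor's amplification. Unlike headphones, though, a mouse has many outputs. Sampling only the expected ones would underestimate leak and could cost the entire metastasis cohort.

Choose tissues by asking both where Pax8 is expressed and where RB inactivation would be dangerous. This particular line recombines in untreated thymic epithelium despite a clean oviduct, and RB family inhibition turns that into fatal overgrowth.

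Give seven mice 2 mg/mL doxycycline in water for two weeks, and leave seven untreated. Take thymus, oviduct and ovary from all. Co-stain thymus sections for keratin, and divide labelled epithelial cells by total epithelial cells. Expect oviduct labelling only after treatment, but thymic labelling in both groups. A normal-sized reporter thymus proves little, so follow any labelling with a pilot of the real genotype, with and without doxycycline.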